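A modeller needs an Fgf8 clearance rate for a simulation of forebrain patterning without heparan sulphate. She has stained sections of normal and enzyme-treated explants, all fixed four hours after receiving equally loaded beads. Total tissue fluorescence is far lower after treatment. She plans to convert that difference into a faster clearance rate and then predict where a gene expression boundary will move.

Let M be tissue protein, J bead output and k a first-order clearance rate. Then dM/dt = J − kM, so, starting from zero,

M(T) = ∫₀ᵀ J(t) exp[−k(T − t)] dt.

Thus either falling J or higher k lowers M, and stripped tissue can deplete its bead. Because the integral includes earlier output, dividing by final bead brightness cannot isolate k.

Before fitting, measure unsaturated, blank-subtracted signal just inside each bead's edge at one, two and four hours. Compare tissues only while these signals match. A depleted endpoint alone determines neither clearance nor the boundary shift.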